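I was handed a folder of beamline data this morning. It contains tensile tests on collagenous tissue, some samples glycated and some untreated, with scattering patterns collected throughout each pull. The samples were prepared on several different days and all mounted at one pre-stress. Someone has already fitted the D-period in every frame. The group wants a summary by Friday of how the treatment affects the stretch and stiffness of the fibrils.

My instinct is to convert everything to strain, but that sets every sample's start to zero, and glycation may have moved the start. Harsh treatment can shorten the period by a nanometre or two, which rivals normal extension to yield. I could end up presenting recovered shortening as extra reach. Milder treatments are less well characterised, so I have to look.

I'll tabulate D₀ by group first. If the gap is tiny beside control extension, strain will do. If not, would D − D₀ help? No, the subtraction is what carries the offset. I need stress against D itself.

Then I'll read D at tissue yield, using a 0.2% offset and checking for split peaks. The treated-minus-control difference in extension equals ΔD_yield − ΔD₀, so I'll show all three with confidence intervals, including preparation day as a factor. Stiffness will be the steepest part of the smoothed curve of fibril stress against D, in MPa/nm. Percentages can have a side column, but any statement about reaching a longer period must rest on ΔD_yield.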